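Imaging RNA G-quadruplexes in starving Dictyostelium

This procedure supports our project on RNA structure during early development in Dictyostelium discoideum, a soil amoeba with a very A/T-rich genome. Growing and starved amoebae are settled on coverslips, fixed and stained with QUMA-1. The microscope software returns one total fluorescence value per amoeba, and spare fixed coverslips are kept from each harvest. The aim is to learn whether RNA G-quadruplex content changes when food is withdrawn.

Most people would begin by plotting total fluorescence as RNA quadruplex content, trusting the selectivity that QUMA-1 shows in human cells. That selectivity does not appear to hold in fixed Plasmodium falciparum, where much of the staining is nuclear and DNA-dependent. One unproven explanation is that DNA quadruplexes outshine the scarce ones in guanine-poor RNA. The evidence is slim and may not extend to our amoebae, so find out as follows.

1. Permeabilise five coverslips per condition. Assign them to buffer only, DNase, RNase, double digestion and no stain. The first reveals the signal left after handling alone, and the last supplies the background.

2. Incubate for one hour at 37°C, using about 0.12 U/µl DNase and a mixture of RNases A and T1 as assigned. This is the essential step, because brightness alone cannot identify which nucleic acid holds the dye.

3. Apply 1 µM QUMA-1 and DAPI to all but the unstained coverslip. DAPI locates nuclei, and its loss shows that the DNase worked.

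4. Image at fixed settings, measuring nucleus and cytoplasm separately wherever they can be resolved. Match developmental stage within each digestion set. Remember that differences in DNA content between fed and starved cells could mimic an RNA change.

5. Work out (buffer-only − digested)/(buffer-only − unstained) for each enzyme in each condition. This gives a rough sensitive fraction. There is no established correction factor to use in its place.

6. Inspect the double digest. Anything left above background suggests nonspecific binding or unfinished digestion and should not be credited to RNA.

7. Compare fed and starved amoebae using only the RNase-sensitive, DNase-resistant component, and call it candidate RNA quadruplex signal. Fixed cells cannot establish the extent of folding in life.

8. If a harvest lacks these controls, record its values as dye fluorescence that may include DNA. They support no conclusion about RNA quadruplex abundance.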